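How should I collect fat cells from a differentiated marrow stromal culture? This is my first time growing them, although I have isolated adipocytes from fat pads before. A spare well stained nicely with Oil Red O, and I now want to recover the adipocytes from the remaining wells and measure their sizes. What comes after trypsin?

Keep an unspun portion for comparison, spin gently, and examine both the pellet and everything above it before discarding either. Your fat pad routine could lose the cells, because cultured adipocytes sink in some cultures and float in others, for unknown reasons. With OP9 after six days, expect all stages at the bottom, spanning about 7–40 µm, many exceeding 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floaters. If you get a layer, harvest and wash it. If they sink, or you need specific diameters, sort gently by size.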